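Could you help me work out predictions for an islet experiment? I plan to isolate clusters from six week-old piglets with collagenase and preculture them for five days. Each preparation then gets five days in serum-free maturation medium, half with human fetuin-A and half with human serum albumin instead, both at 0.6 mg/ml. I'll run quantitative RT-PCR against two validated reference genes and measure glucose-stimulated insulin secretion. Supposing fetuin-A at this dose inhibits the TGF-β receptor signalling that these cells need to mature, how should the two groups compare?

Islet clusters from very young piglets are immature. They contain precursors and beta cells that respond weakly to glucose, and in culture they gradually increase their insulin content, beta-cell gene expression and glucose responsiveness. On your supposition, this progress needs TGF-β receptor signalling through SMAD2/3, so inhibiting the receptor should hold the cells nearer their starting state. Splitting each preparation lets you see that against the considerable variation between piglets.

I did wonder whether albumin could itself promote maturation, making the fetuin-A group look worse merely for lacking it. Albumin does carry lipids and limit adsorption to plastic, but 0.6 mg/ml is a small dose, roughly 1–2% of the serum level, and the other group receives an equal mass of another carrier protein. It would need a strong, specific maturing action at that dose to rival blockade of a required pathway. That is unlikely, so it is a reasonable control.

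The fetuin-A clusters should therefore be less mature than their albumin-treated partners. Expect lower transcripts for maturation and beta-cell function genes such as MAFA, UCN3 and INS, probably also PDX1 and NKX6.1, along with lower expression of TGF-β targets such as SERPINE1. The albumin group should show the clearer rise in insulin secretion at high glucose, while the fetuin-A group should have a flatter response and a lower stimulation index. Analyse these as paired differences within each preparation.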